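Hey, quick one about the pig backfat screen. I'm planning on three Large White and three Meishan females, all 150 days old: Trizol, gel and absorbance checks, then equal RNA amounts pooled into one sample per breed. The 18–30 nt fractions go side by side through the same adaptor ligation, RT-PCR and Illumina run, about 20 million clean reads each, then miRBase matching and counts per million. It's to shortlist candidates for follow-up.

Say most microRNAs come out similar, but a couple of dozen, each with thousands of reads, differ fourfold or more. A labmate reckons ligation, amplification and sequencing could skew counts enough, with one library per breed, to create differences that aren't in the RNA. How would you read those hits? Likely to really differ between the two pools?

Ligation bias can distort the abundance of one microRNA relative to another enormously, but it depends mainly on sequence and structure. Here each microRNA is compared with itself under the same chemistry, so that bias largely cancels, as does amplification bias. Counting noise at thousands of reads is only a few percent, far short of fourfold. The exception is a breed-specific sequence variant or end variant that changes ligation or miRBase matching. This could affect an occasional hit and can be checked in the reads, but is unlikely to explain two dozen.

Counts per million could also shift if one dominant microRNA differed greatly. That would move most other microRNAs together, however, and their similarity argues against it.

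Most of these hits therefore probably do differ between the two RNA pools, and they make a sound shortlist. Whether they represent breed differences is the follow-up question, since one unusual pig, or a sample containing some muscle or blood, can drive a pool of three. Keep aliquots of the six individual RNAs and test the candidates in each by RT-qPCR.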